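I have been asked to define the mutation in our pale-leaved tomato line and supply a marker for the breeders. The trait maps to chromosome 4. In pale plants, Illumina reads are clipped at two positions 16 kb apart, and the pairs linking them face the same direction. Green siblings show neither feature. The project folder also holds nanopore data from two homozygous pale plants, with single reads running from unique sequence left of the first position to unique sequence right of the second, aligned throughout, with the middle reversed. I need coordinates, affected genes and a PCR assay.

This looks like a simple inversion. Before I use the clipping positions as its ends, is there any reason to think those reads belong elsewhere?

That happens when a plant carries DNA missing from the reference. The aligner can park reads from that DNA on a similar repeat and trim what does not match, leaving a crisp, carrier-specific pile at an untouched site. With short reads alone, I would have to sequence across each position before joining them.

Here the nanopore reads have already crossed both. They are anchored in unique sequence on either side, and everything between the anchors is accounted for by the reversed reference segment. The two positions are real junctions, so I can call the inversion in the ordinary way.

1. I will run our structural variant caller on the existing alignments and take the coordinates from the split reads, using the accurate Illumina bases to settle each junction.

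2. I will note any microhomology or small loss of bases at the joins. Where microhomology makes the exact position ambiguous, I will report the range.

3. I will overlay the gene annotation, looking first for a gene cut by either end and then for one separated from its likely regulatory sequence.

4. I will design a three-primer assay, with a shared primer outside the inversion and one partner for each orientation. The products should be short and easy to separate on a gel. Known pale, heterozygous and homozygous green plants will serve as controls.

5. I will type the mapping population and check that the inversion segregates with leaf colour.

My report will describe a 16 kb inversion with both breakpoints drawn. It will remain a candidate cause of the pale leaves until someone tests the affected gene.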